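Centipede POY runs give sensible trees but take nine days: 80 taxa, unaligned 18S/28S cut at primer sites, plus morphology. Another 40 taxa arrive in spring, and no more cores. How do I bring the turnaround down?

Cut the sequences into shorter fragments first. Alignment time grows up to the square of fragment length, and primer-defined pieces are usually much longer than necessary. I'd work in this order:

1. Split at unambiguous conserved motifs or stems, aiming for roughly 50 to 200 bases. Each cut asserts homology, so check it across all taxa, and code unsequenced pieces as missing.
2. Read length-invariant blocks as prealigned, along with everything that secondary structure aligns confidently, gaps included. That usually covers most sites, but check the pairing, since mistakes become fixed. Reserve direct optimization for the ambiguous regions, each as its own fragment, keeping non-homologous helices apart. This can save much of the run time and limits how far the alignment can shift to suit morphology.
3. Use static approximation for ratcheting and heavy swapping, then rescore and swap the best trees under direct optimization. Save iterative pass, if you use it, for the final trees.
4. Run several timed searches of 12 to 24 hours, keep few trees, and fuse the results. Stop when independent runs repeatedly reach the same cost.
5. In spring, add the new taxa to your best existing trees as starting points, with a few fresh builds as a check.

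Benchmark on the present 80 taxa, comparing old and new trees under the same fragment scheme, since recutting and fixing positions tend to raise costs. Expect 120 taxa to take at least two to three times longer.

If the nine days include multiple cost schemes or resampling, postpone those until sampling is final. If it's still too slow, explore with MAFFT and TNT, then give those trees to POY for refinement.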